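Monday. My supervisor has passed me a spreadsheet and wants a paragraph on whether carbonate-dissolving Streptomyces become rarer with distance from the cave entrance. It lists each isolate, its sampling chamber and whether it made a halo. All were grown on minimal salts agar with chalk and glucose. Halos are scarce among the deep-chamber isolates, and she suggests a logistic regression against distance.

I can't fit that yet, because every zero comes from a sugared plate. Although glucose encourages clearing on dilute nutrient agar, on minimal medium it can conceal most dissolvers. My gradient might therefore just track sensitivity to sugar. To find out, I'll respot the whole collection on minimal agar with 2 g/l CaCO₃, once without sugar and once with 5 g/l glucose, keeping uninoculated controls. After four weeks at 28°C, I'll note growth and clearing separately. Then I'll regress the sugar-free scores on distance and see whether counting positives from either plate changes the answer.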